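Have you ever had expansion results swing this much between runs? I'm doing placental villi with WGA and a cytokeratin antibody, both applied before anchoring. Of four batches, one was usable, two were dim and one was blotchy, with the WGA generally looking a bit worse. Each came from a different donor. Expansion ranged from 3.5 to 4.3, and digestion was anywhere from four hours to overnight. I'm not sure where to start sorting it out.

Swings like this are common in human tissue. I'd suspect digestion first, since longer treatment strips labels applied beforehand, while too little leaves villous stroma unevenly expanded. Next come donor differences in fixation, then trapped blood or clumped villi causing patchy staining. Your expansion range alone changes brightness nearly twofold.

Check whether the dim batches were the overnight ones. Then run the usable donor and a dim one together, digesting each for four hours, eight hours and overnight at one temperature. Image before gelling too, because differences already present point to tissue or staining.

Keep the shortest digestion that expands without tearing, standardize fixation, and use small, well-rinsed pieces. If WGA still lags, it may have too few lysines to anchor well. This varies between labs, so compare it with biotinylated WGA, adding acrylamide-modified streptavidin before gelling and biotin dye after digestion. If both stains stay dim, try heat and SDS denaturation, staining afterward.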